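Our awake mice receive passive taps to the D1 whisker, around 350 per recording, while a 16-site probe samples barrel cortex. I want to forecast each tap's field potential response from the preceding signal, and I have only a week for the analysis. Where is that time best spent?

Most people would use onset voltage and the 1–5 Hz power fraction, then add channels. Extra channels are unlikely to help, and that band, borrowed from anesthesia, can forfeit about a third of the predictable variance because waking states also differ at higher frequencies.

Keep one layer 4 site and its prestimulus voltage, and tune power(a–b Hz)/power(1–50 Hz) over the preceding two seconds. Try several lower limits from 1 Hz and upper limits from 5 to at least 40 Hz. Choose per recording by five-fold cross-validation, then compare against 1–5 Hz on an untouched 30% of taps.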